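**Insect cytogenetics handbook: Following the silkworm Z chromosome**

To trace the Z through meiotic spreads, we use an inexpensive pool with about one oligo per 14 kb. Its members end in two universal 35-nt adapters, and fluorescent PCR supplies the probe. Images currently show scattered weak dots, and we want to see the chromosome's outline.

Such dots arise when widely spaced probe strands carry one dye apiece. Both strands bind, displaying four distinct adapter sequences, so two labelled secondary oligos cannot cover them.

1. Use four secondaries, matching both adapters and both reverse complements, so that every adapter has a partner.
2. Have both ends labelled with the primer fluorophore, allowing up to five dyes per strand.
3. Denature and hybridize them together with the probe. Fuller coverage should outweigh their mutual annealing.
4. Verify that four outshine two at matched exposure, since insect preparations need their own validation.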